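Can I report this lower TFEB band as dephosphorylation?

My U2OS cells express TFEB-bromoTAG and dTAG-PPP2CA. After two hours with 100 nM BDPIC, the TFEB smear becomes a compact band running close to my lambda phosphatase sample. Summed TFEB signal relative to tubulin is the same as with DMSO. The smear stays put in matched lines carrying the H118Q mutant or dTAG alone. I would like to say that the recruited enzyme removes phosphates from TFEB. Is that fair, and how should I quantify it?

A smear like yours arises because TFEB molecules carry different numbers of phosphates, which slow their migration. Removing those phosphates gathers the same amount of protein into a faster band, so your reading is right.

The time to worry is when a bridging compound makes its target disappear. Chloroalkane compounds linking HaloTag to dTAG can deplete the Halo fusion as the dose rises, leaving a fainter band in the original position. A phospho-specific blot then overstates dephosphorylation. Your bridge is BDPIC, which binds bromoTAG and dTAG non-covalently, and your total signal holds steady. You have no depletion to explain and no reason to change tags.

Go ahead with ordinary densitometry. Use the lambda lane to define the fast-migrating region, subtract background, and divide the signal in that region by the signal across the entire TFEB smear. Plot this fraction for DMSO and BDPIC across your biological replicates. Show the two control lines alongside, since they establish that the shift needs active enzyme as well as compound.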